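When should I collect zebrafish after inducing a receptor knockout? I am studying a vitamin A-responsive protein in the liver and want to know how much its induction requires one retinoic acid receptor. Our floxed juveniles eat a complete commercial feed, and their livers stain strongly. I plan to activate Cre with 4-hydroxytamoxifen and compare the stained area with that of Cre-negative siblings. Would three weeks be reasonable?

**Best answer:** Withhold vitamin A until staining is low, delete the receptor, then restore the vitamin and collect once controls recover. Your feed has already induced the target, and leftover expression may mimic receptor independence for weeks, so postponing collection is unreliable. Treat both genotypes alike, leaving some of each depleted. With induction defined as refed minus depleted staining, dependence equals 1 − (knockout induction / control induction). The timing for your fish is uncertain, so first confirm that withdrawal and refeeding move the signal down and up while the animals stay healthy.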